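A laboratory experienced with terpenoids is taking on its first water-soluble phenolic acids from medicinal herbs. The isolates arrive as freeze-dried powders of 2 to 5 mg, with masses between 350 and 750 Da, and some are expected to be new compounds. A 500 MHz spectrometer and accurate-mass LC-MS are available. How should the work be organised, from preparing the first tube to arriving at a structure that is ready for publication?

I'd run LC-MS first, then collect a complete NMR set on one tube per compound. Compared with terpenoids, expect more trouble from oxidation, salt formation and overlapping aromatic signals. Use negative electrospray with 0.1% formic acid for purity, formula and fragments. Losses of 198 and 180 suggest danshensu esters, while 162 can be caffeoyl or hexose, which accurate mass distinguishes.

Store the powders dry and dark at −20 °C. Dry each overnight under vacuum, weigh it, reserve a little, and dissolve the rest in ampoule DMSO-d6, using about 0.18 mL in a 3 mm tube or 0.3 mL in a matched Shigemi. DMSO can reveal hydroxyl protons, but methanol-d4 is better for easy recovery or when the literature used it, although prolonged standing risks esterification. If lines are broad, suspect salts or metals and desalt on C18 with dilute acid. Gentle warming helps conformational broadening.

Record a proton spectrum without water suppression, then COSY, edited HSQC and HMBC optimised for 8 Hz. Choose ROESY with 200 to 300 ms mixing, because ordinary NOEs can vanish at these masses. Allow overnight or longer for carbon, and borrow cryoprobe time for the weakest samples. Finally, repeat the proton spectrum to check for decomposition. Rehearsing on 3 mg of rosmarinic acid will settle your settings cheaply.

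Check the proton count against the formula before deciding ring substitution. In ether-linked salvianolic-type acids, an aromatic or oxymethine signal can broaden out of sight in DMSO-d6 while the rest stay sharp, so don't assume a shortfall is all hydroxyls. Try adding a few microlitres of D2O and recount, including any broad new peaks. If signals are still missing, record HSQC and HMBC at about 55 °C, or change solvent.

Assign each ring and side chain, then join them by HMBC, adding a 4 to 5 Hz experiment for missing links. Isomers often fragment alike, so demand evidence for every ester, ether and carbon-carbon linkage. Take relative configuration from couplings and ROESY, and absolute configuration from ECD or hydrolysis and chiral comparison with standards.

For publication, check novelty in SciFinder or Reaxys and assemble assigned spectra, HRMS, purity, optical rotation, UV and IR, leaving destructive work until last. Confirm that each new compound appears in a fresh, mild extract, since methyl and ethyl esters are common isolation artefacts.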